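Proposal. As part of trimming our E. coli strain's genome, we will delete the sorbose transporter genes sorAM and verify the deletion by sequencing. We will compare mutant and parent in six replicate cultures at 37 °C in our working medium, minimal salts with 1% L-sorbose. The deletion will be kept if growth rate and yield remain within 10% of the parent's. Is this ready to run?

Review. You remove one uptake route and measure only growth, so any backup could mask the loss. That may well happen, since sorAM mutants can grow on sorbose, probably through other phosphotransferase systems. Someone measuring the value of sorbose metabolism would underestimate it this way, and should delete the reductase gene sorE instead.

That mistake, however, depends on treating the mutant as unable to use the sugar. You ask only whether it grows well enough without these genes in this medium. Adequate growth through another transporter is a valid pass, and inadequate growth is a valid failure. Go ahead with the sorAM deletion, run the six replicates, and apply your 10% criterion as written.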